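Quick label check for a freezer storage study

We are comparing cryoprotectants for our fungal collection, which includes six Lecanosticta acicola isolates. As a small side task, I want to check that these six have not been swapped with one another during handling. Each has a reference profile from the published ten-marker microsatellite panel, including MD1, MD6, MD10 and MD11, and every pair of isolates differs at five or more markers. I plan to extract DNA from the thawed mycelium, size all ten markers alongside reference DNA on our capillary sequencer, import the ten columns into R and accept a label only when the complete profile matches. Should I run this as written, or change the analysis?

The thawed mycelium brings cryoprotectant with it, along with fungal pigments and polysaccharides. Extraction removes most of this material, and any inhibitor that remains would weaken or abolish peaks. Since acceptance requires a complete profile, inhibition could delay a correct identification but could not turn one isolate into another.

The fluorescent primer labels affect fragment mobility as well as making products visible, and the polymerase adds stutter peaks and terminal adenines. These effects matter when sizes are compared between instruments or chemistries. Here, reference DNA is sized alongside the samples on the same sequencer, so both experience the same shifts. The mycelium is also haploid, giving one expected allele per marker and no heterozygote to confuse with stutter.

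Freezing kills some cells and could favour a variant already present in a culture. However, a repeat mutation would ordinarily alter one marker, whereas every pair of isolates differs at five or more. A swap would therefore produce several mismatches and a full match to another reference. Substantial mixing of two isolates would likewise be conspicuous, with second alleles at multiple markers.

The marker names also act as sorting keys in R, where alphabetical ordering puts MD10 and MD11 before MD6. That could matter if columns were reordered in only one table and then compared by position. Ordinary import preserves column order, though, and nothing in the plan sorts or selects a subset. Even a misalignment would cause widespread mismatches rather than a convincing false identity.

Run the check as written, accepting each label only when all ten markers match its reference. With at least five differences between every pair and reference DNA sized alongside, a swap among these six isolates is very unlikely to escape detection.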